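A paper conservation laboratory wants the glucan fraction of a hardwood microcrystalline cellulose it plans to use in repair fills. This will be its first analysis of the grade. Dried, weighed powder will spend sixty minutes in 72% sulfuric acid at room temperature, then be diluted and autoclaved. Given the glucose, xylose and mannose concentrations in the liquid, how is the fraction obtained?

The weighing is of the whole powder, but the sugars come only from what dissolves in an untested grade. Let G be the true glucan mass, f the fraction recovered, H the other polymers recovered, and M the dry mass.

Hydrolysis adds water, so fG = 0.90 × glucose mass, and H = 0.90 × mannose mass + 0.88 × xylose mass. Normalising gives fG/(fG + H), which stays near one when H is tiny, even if f is poor. Recovery, (fG + H)/M, falls with f and exposes the loss.

For Avicel PH-101, f is near one. For Emcocel HD90 it falls short, although the evidence covers one batch. Therefore, run triplicates beside Avicel, centrifuge to look for residue, and calculate recovery. Moisture, lignin, extractives and degradation also lower recovery and need excluding.

Without a pellet, and with recovery matching Avicel's within scatter, report fG/M. Otherwise, combine ball-milling with a four-hour swell. If glucose increases and the other sugars hold, report the new fG/M along with the unexplained mass.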